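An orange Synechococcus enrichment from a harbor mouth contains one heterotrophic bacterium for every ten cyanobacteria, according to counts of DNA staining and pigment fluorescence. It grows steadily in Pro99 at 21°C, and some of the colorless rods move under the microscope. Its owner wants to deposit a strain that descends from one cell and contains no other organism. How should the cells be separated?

Independently dispersed cells enter drops according to a Poisson distribution. At concentration c and volume v, the mean is λ = cv, so 10 µL at 125 cells/mL delivers 1.25 cyanobacteria. With r heterotrophs per cyanobacterium, exp(−λr) of drops start clean, which is 88% here.

Two conditions turn clean drops into pure colonies. Contaminants must stay put, whereas ordinary soft agar probably lets them swim. Lone cyanobacteria must also survive, which often takes chemical help from living heterotrophs.

Both conditions point to a porous barrier. Embed 100,000 live Henriciella/mL in 0.3% seawater agarose containing Pro99 nutrients, 1 mM fresh sulfite, and 6 mM bicarbonate. Overlay a 0.2 µm polyethersulfone filter, spot immediately, and dry the drops completely in a sterile hood to stop swimming. Seal and incubate under the usual light for four to six weeks.

If every cell grows, spots average λ colonies and exp(−λ), or 29%, stay empty. Agreement supports single-cell origin, while a large shortfall leaves it uncertain. The calculation cannot certify purity, so screen several picks with marine broth and SYBR staining.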